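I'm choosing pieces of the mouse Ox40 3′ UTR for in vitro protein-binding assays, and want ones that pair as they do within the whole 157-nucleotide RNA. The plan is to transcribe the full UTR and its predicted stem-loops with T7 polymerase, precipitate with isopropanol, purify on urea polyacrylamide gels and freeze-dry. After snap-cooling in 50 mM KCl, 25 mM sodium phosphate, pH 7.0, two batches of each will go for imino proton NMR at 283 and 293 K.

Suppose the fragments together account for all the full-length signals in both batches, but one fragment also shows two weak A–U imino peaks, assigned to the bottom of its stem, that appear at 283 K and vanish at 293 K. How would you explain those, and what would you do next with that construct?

An imino proton is visible only while it exchanges slowly with water. A–U pairs at the end of a helix open readily, and warming speeds both opening and exchange, so weak peaks at 283 K commonly disappear by 293 K. The base of an excised stem is especially prone to this because it has lost its flanking sequence.

Could snap-cooling have trapped an artificial fold? Local hairpins form quickly and are favoured both by snap-cooling and during transcription. A competing fold should also change a run of imino signals, including guanosines, whereas your separately folded fragments reproduce the full-length spectrum in both batches. Two weak peaks at a helix end give no reason to suspect misfolding.

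The peaks are best explained by ordinary fraying of the terminal A–U pairs, with the rest of the hairpin pairing as it does in the whole UTR. Keep the construct as it is and take it into the binding assays with the others.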